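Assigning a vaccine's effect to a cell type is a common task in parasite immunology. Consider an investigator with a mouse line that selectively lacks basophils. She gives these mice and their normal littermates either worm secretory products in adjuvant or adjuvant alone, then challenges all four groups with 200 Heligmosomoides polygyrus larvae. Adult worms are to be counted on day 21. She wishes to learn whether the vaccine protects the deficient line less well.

Test the genotype-by-vaccination interaction on the worm counts, using all four groups. Express protection in each line as 1 − (vaccinated mean / adjuvant mean).

This design can fail when monocytes or macrophages are impaired, because such hosts may die with intestinal bleeding as larvae leave the gut wall on days 7–9. One then records survival, samples early and relies on comparing the vaccinated groups. Here the defect is confined to basophils, whose absence is not known to cause those deaths, so the standard design and the day 21 count are appropriate.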